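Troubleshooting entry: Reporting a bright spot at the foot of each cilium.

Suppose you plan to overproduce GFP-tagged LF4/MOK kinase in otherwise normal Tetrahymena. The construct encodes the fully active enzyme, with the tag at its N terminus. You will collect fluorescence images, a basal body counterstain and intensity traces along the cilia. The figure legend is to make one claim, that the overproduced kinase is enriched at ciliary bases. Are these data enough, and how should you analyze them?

These data are enough, and the ordinary analysis applies.

Extra constructs are called for when you want to interpret the accumulation of an overproduced, tagged mutant. A weakened form of this kinase gathers at ciliary tips as a GFP fusion, yet shows no tip enrichment as an mCherry fusion. The reason is unsettled. For such a claim, you would retag mutant and wild type with an unrelated monomeric protein and compare them at similar expression.

Your enzyme is fully active, your cells are otherwise normal, and your claim concerns only the base. The active kinase is enriched there with either GFP or mCherry. Whatever makes the weakened fusions disagree, it does not alter that reading.

Proceed as follows.

1. Grow the expressing strain alongside its untransformed parent, and handle the two identically.
2. Image both with the same settings, keeping the bright spots below saturation. Use the parent to judge autofluorescence.
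3. Use the counterstain to locate basal bodies, and check that its signal does not bleed into the GFP channel.
4. Choose cilia that are in focus along their length, without selecting them for GFP brightness.
5. Trace each cilium from base to tip, subtract the local background, and plot intensity against distance.
6. Compare the base with the shaft. Summarize the values by cell, and repeat with independent cultures.
7. State the tag, its position and the use of overproduction in the legend, because these images do not measure the distribution at native expression.

Revisit the choice of label if the project later extends to tip signal from a weakened mutant, or from cells lacking the kinase's activator. For the present figure, keep the GFP strain and, if the traces show the expected peak, report enrichment at ciliary bases.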